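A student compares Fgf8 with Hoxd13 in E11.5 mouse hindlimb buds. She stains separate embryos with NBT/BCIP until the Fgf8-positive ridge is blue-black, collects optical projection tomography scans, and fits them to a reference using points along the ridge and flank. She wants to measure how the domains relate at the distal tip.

**1. Is her map likely to show a false gap or a false overlap?**

She should expect false overlap. The precipitate blocks the autofluorescence that would reveal her ridge landmarks. Although points placed too deep might seem likely to drive the signal outward, it ends up in the underlying mesenchyme, among the Hoxd13 signal. Limited resolution probably contributes too.

**2. What should she change at the bench?**

She should detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde to keep background low. For Hoxd13, she should scan several staining depths and pick one that leaves the anatomy intact. Averaging more blue-black specimens would simply retain their common error.

**3. Can she then trust whatever overlap remains?**

She cannot, because thin touching layers remain beyond reliable mapping, and the benefit of fluorescence has not been quantified. She should map markers known to lie separately in ridge and adjacent mesenchyme, measure how deeply they overlap, and regard comparable overlaps as unresolved. Sections or double labelling can establish real coexpression.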